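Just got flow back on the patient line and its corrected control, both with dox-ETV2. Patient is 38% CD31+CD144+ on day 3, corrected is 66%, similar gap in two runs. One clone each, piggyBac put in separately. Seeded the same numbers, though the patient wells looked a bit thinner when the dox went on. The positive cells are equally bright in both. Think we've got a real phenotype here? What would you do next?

Possibly, but I wouldn't call it yet. Separate piggyBac integrations can give different ETV2 induction, and thinner wells can convert less well. Equally bright positives suggest fewer cells convert, without telling you why.

1. Stain both lines for ETV2 at 24 hours. Fewer positive or dimmer patient nuclei would point to the transgene.
2. Seed both at 0.5, 1, 1.5 and 2 times your usual density, extending the range if needed to reach near confluence (100,000 to 300,000 cells/cm²). Count spare wells at dox addition, and compare at matched counts. Include day 5 to catch a delay. If your induction medium contains insulin, which can lower conversion, try plain DMEM/F12 too. The benefit varies between labs, so test both media on both lines.
3. If the gap survives, test three independent clones per genotype with matched ETV2 and normal karyotypes, or target the cassette to AAVS1.

A matching deficit in growth factor differentiation of the parental lines would be especially convincing, since it bypasses the transgene.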